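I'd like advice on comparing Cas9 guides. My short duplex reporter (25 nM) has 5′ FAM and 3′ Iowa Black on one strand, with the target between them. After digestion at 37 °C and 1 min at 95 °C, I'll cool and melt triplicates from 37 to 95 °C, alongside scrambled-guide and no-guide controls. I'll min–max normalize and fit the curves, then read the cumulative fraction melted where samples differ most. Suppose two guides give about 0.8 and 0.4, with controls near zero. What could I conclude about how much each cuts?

Reading these values as fractions cut requires cut and intact molecules to give equal signal changes on melting. In an intact reporter, the stiff duplex holds FAM away from Iowa Black, and melting lets the strand coil and quench. Your 95 °C step usefully removes Cas9, but it also leaves FAM and quencher on separate fragments in every cut molecule. When those melt, the quencher cannot close in. Their transition comes only from changes in FAM's surroundings, such as neighbouring bases, and is probably much smaller.

Min–max normalization then weights each population by its signal change. As a rough illustration, if cut molecules give a quarter of the intact signal, readings of 0.8 and 0.4 correspond to about 94% and 73% cut. Even a twofold inequality gives 89% and 57%, so this matters.

Heating also dims FAM directly and, in Tris buffer, lowers the pH, dimming it further. Cut, unquenched FAM contributes strongly to that slope, which fitting could mistake for early melting and so push readings upward. Your controls near zero fix only the uncut end of the scale.

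You can conclude that both guides cut, and that the first probably cuts more, provided their cut sites yield similar fragments. You cannot conclude 80% and 40%, or a twofold difference. Calibrate each guide with known mixtures of intact and fully cut reporter in the same buffer, or measure the fractions on a denaturing gel. Unnormalized fluorescence above both melting transitions, against the same standards, should also track cutting more linearly.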